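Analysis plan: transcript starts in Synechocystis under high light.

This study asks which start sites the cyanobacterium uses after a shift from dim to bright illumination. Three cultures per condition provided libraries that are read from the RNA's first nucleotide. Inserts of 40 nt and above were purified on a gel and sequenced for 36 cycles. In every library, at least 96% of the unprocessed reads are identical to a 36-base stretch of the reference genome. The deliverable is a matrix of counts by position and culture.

We will align the reads end-to-end as delivered and count their 5′ bases on each strand. This procedure loses data when short fragments escape gel purification, because their reads continue into adapter and are rejected. Such libraries need trimming or prefix matching, with counts split by insert length, since short products may arise at different loci. Here, almost every raw read matches the reference through its final cycle, so the inserts span the reads. No recovery stage is planned, and the ordinary counts will go directly into the matrix.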